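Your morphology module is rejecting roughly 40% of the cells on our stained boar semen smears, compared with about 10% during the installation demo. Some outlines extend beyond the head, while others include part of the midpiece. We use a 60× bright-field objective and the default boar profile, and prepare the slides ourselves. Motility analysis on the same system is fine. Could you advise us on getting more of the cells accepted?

The likeliest cause is a difference in staining or background between your slides and the demo slides. Outlines that spill beyond the head suggest stained background or blurred edges, while a dark midpiece can be read as part of the head. Motility analysis doesn't depend on these fine boundaries.

If you still have a demo slide, run it first. Rejection near 10% points to preparation, while a high rate points to optics or settings.

1. Match the stain and timings to those used at the demo. Try three staining times on one ejaculate, aiming for evenly dark heads on a clear background.
2. Make thin smears with separated cells, and dry them fully. If the background is tinted, centrifuge gently, around 300 to 500 g for five minutes, and resuspend in PBS. Replace or filter stain containing precipitate.
3. Clean the objective, set Köhler illumination and use the bright-field condenser position. Check whether the objective needs oil or a coverslip, and that the 60× calibration is selected.
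4. If outlines remain wrong, copy the boar profile and adjust the detection threshold in small steps. Avoid widening the size limits, which would admit badly outlined cells.

If rejection stays high, send us about ten original images with their overlays, your profile settings and your staining protocol. Meanwhile, score morphology manually, since the rejected cells may include a disproportionate share of abnormal ones.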